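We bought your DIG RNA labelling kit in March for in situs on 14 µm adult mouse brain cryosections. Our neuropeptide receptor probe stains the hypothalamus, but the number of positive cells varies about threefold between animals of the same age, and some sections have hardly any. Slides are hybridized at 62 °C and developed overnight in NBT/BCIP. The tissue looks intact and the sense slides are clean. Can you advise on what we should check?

Please check first that you are comparing the same anatomical level. Many hypothalamic receptors occupy small nuclei, where a shift of 100 to 200 µm can change counts severalfold. Regional staining with clean sense slides suggests that the labelling has worked.

These are the causes to consider, likeliest first:

- Sampling may differ. Match sections to an atlas and count every fourth to sixth section through the whole nucleus, blind to animal.
- Weakly expressing cells may be at the detection limit. Develop for 36 to 48 hours with fresh substrate, or add a second, non-overlapping probe. Process all animals together using aliquots of one probe batch.
- RNA preservation may vary despite intact morphology. Standardize dissection and fixation times, and store slides dry at −80 °C.
- Expression may really differ. Match sex, oestrous stage, feeding, stress and time of collection.

The quickest test is one run of level-matched sections from your highest and lowest animals, with a moderately expressed control transcript on adjacent slides. If the difference disappears, it was sampling or run variation. If the control is also weak in the low animals, suspect tissue preparation. If only the receptor differs, biology is likely, and qPCR on hypothalamic punches from further animals can test that.

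Should the cells remain too faint to score consistently, RNAscope will give you countable signals per cell.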